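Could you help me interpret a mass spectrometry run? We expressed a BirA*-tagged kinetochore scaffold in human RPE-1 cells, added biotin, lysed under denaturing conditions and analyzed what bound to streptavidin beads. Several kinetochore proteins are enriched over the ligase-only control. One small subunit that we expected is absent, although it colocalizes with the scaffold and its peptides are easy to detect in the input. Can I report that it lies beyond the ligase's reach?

Not yet. Capture depends on how readily a protein accepts biotin as well as on its abundance and distance, so even an adjacent subunit can be missed.

Fuse the ligase to that subunit, confirm localization, and repeat with the same control. Strong, specific scaffold enrichment supports proximity. Also run a streptavidin blot beside an antibody blot to distinguish tagged from endogenous subunit. If both are present but barely labeled while the scaffold is strongly labeled, the subunit is probably a poor substrate. If it labels itself well, consider tag position or abundance. Two negatives settle nothing.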